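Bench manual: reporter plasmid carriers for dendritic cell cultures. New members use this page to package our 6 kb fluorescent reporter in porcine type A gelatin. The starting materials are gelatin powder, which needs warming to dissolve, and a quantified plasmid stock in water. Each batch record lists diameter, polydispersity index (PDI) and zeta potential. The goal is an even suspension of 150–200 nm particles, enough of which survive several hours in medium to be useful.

1. **Dissolve the powder at 55 °C.** Use purified water at about pH 6. Salt is unnecessary for this assembly, called complex coacervation, in which oppositely charged polymers associate.
2. **Make the working solutions.** Bring the plasmid to 0.1 mg/mL. Gelatin concentration equals mass ratio × DNA concentration, so 40:1 takes 4 mg/mL. For new materials, prepare a series from 20:1 through 100:1.
3. **Bring both solutions to 37 °C before they touch.** This is the critical step. Hot, flexible gelatin might seem better able to wrap DNA, but at 55 °C you should expect particles over twice as wide and far more variable. Even room temperature is preferable, and the advantage of 37 over 23 °C is uncertain.
4. **Add 250 µL of plasmid to 250 µL of gelatin.** Vortex straight away on the highest setting for 60 seconds. Equal volumes preserve the calculated ratio.
5. **Characterize every ratio.** Keep one just above or below charge neutrality that meets the size goal with a PDI around 0.2. Neutral particles can form micron-scale clumps, so an untested ratio between two good ones is never a safe choice.
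6. **Stabilize the finished particles.** Hold them at 55 °C for 30 minutes, then at 0 °C for 5 minutes, for four cycles in total. Heat is useful at this stage, apparently because cycling gels complexes that have already formed. No crosslinker is needed, which spares the DNA from covalent attachment.
7. **Verify survival.** Use nanoparticle tracking to divide the count after four hours in medium at 37 °C by the starting count. Expect to lose over half even with cycling, and most of an uncycled control. Evidence is sparse and confined to 30:1, so always include that control.
8. **Recheck when supplies change.** Another gelatin or buffer needs fresh temperature and ratio screens. These settings should not be assumed to suit desolvation or salt-driven preparations.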